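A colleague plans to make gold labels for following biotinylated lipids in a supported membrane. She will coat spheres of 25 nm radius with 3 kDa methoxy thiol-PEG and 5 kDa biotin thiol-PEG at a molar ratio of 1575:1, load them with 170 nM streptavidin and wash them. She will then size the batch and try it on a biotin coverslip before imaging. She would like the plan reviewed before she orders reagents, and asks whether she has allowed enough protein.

She has allowed enough, and the plan can go ahead as written.

This amount of streptavidin falls short when a few biotins sit on 5 kDa tethers among background chains that are also 5 kDa. Such particles look normal by sizing, yet attach to a biotin surface over ten times more slowly than particles with a shorter background. Her background is 3 kDa and her tether is 5 kDa. That coating becomes active at nanomolar streptavidin, so she can follow the ordinary procedure.

1. Premix the two thiol-PEGs at 1575:1, with the methoxy PEG in the majority, and coat the gold as usual. This gives nominally five biotins per particle.
2. Wash away unbound PEG, since free biotin-PEG would occupy binding sites on the streptavidin.
3. Measure the particle concentration and aim for about 0.34 nM in the loading mixture. That corresponds to 1.7 nM biotin, so a final streptavidin concentration of 170 nM is a hundredfold excess.
4. Add the particles slowly to the stirred protein. Each particle then meets plenty of free streptavidin, which limits the chance of one protein linking two particles.
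5. Incubate for the usual time and wash thoroughly. Leftover streptavidin would compete with the labels for the biotinylated lipids.
6. Size the batch to look for aggregates, and run the planned coverslip test to confirm binding. The two checks answer different questions, and both belong in the routine.

Raising the streptavidin to 1.7 μM would consume ten times as much protein for little benefit, because 170 nM works nearly as well on this coating. Nor does she need extra batches with other PEG lengths. She should order for 170 nM and make the labels.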